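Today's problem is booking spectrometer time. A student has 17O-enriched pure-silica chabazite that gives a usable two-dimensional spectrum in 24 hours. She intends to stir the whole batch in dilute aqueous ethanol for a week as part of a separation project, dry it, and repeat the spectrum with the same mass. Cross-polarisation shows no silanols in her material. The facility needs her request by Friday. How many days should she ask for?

Budget about four days, or better, give the wet work to unlabelled powder. Water trades oxygen with this framework even when silanols are undetectable, and diffraction may barely change. If a fraction f is replaced, the signal falls to 1 − f, so equal signal-to-noise needs 1/(1 − f)² times the scans. Expect to lose up to about half, which quadruples the time. That figure is inferred from limited uptake evidence in plain water. She should therefore treat a small portion identically, dry it, and compare its 17O signal per milligram with untreated powder before finalising the booking.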